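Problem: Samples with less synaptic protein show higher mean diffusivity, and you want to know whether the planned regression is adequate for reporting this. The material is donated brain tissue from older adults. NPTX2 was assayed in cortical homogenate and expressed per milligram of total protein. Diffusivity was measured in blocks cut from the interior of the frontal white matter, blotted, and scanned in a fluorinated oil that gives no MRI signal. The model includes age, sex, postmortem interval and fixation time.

Answer: Use the planned regression. This pattern needs an extra check when protein is measured in cerebrospinal fluid and the brain is scanned in life. Large ventricles may then both dilute the protein and add fast-diffusing fluid to white matter voxels, so each protein's model should be refitted with head-size-adjusted ventricular volume. Here the protein comes from tissue, and the scanned blocks have no ventricular fluid beside them, so neither route exists. Report the protein coefficient and its confidence interval as an association between the two tissue measurements.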